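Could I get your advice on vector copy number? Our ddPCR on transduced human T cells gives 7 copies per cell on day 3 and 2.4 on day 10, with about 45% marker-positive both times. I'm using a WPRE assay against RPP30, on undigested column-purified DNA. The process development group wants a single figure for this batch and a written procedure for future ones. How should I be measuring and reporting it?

Report 2.4 copies per cell in the bulk population at day 10, with 45% marker-positive. The day 3 value is almost certainly inflated by unintegrated vector and residual plasmid, both of which WPRE detects. If you can, confirm the plateau around day 14.

Include the derived estimate of 5.3 copies per marker-positive cell, and check which basis your specification uses, since five is a commonly used ceiling. That is high for 45% transduction, so either a permissive subset took up many copies or staining misses some transduced cells. Testing sorted positive and negative fractions will distinguish these.

For the procedure, fix sampling at day 10 or later, with flow on the same day. Digest the DNA with an enzyme that cuts outside both amplicons to improve partitioning, and run about 20 to 50 ng per well in triplicate. Calculate copy number as twice the WPRE concentration divided by the RPP30 concentration. Include untransduced, no-template and known-copy controls. Reasonable starting acceptance criteria are at least 10,000 droplets per well and a replicate CV below 15%.

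Rerun your day 10 DNA with and without digestion so this batch is comparable with future ones. If a future process harvests earlier, keep a small culture going to day 10 for this measurement.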